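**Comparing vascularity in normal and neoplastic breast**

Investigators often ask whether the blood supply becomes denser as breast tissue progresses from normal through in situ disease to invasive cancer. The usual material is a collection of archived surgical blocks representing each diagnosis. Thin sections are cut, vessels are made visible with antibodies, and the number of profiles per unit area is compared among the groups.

Most investigators would begin by staining everything for CD31 and counting the richest fields. However, a uniform protocol gives a fair comparison only if it reveals the same proportion of vessels in each tissue. In normal lobules, most capillaries can display CD36 while CD31 and von Willebrand factor remain below detection. Carcinoma vessels largely display CD31 without CD36, and in situ lesions have a mixture. CD31 alone may consequently understate normal lobular density, perhaps as much as threefold. CD36 alone would understate tumor density.

The essential remedy is to count validated vessels that carry either marker.

1. **Stain together.** Detect CD31 and CD36 in separate channels on each section, with vimentin to help distinguish CD31-positive plasma cells. Use no-primary controls to set thresholds. Titrate CD31 on lobular capillaries, because large vessels are too easily detected to be a guide.
2. **Sample by anatomy.** Delineate intralobular, interlobular and tumor stroma. CD36 staining is far denser within lobules than between them, and CD31 hotspots may miss these beds.
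3. **Exclude fat.** Recognize CD36-positive adipocytes by their morphology.
4. **Confirm identity.** In a pilot, examine CD36-only structures for red cells in single file, surrounding laminin and continuity with CD31-positive vessels.
5. **Count once.** Treat a double-positive profile as one vessel, and merge CD36-positive pericytes with the vessel they surround.
6. **Calculate.** Density is (CD36-only + CD31-only + double-positive vessels) / area. Give each class's share, since phenotype can change while density stays constant.
7. **Measure the bias.** For each group, find m = CD36-only vessels / all vessels. CD31 alone multiplies the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal).

The evidence is mixed across laboratories, and the threefold figure is an extrapolation. Determine m with your own assay at several plausible thresholds, and validate coverage anew in any other organ.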